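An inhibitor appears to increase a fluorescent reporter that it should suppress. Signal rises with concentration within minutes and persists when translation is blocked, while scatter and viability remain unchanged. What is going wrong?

The inhibitor is almost certainly fluorescent itself. A signal that appears within minutes, scales with concentration and needs no translation is unlikely to be new reporter, and unchanged scatter and viability argue against autofluorescence from dying cells.

To confirm it, add the same dilution series to parental cells lacking the reporter and read them at identical settings. A similar rise settles the matter. Compound in medium on a plate reader is a useful extra check, although some compounds only become bright inside cells. If the parental cells stay dark, consider an effect on existing reporter protein, such as a pH rise brightening GFP in acidic compartments.

The cleanest fix is to find a channel where the compound is dark and use a reporter or antibody stain there, often in the far red. Check this with treated cells, since a UV-excited compound may still show in the GFP channel with the UV laser off. On a spectral cytometer, treated parental cells can serve as a reference for unmixing. Washing may help, though compounds trapped in membranes or lysosomes linger. For modest background, subtract the parental median intensity at each matching dose and time. If you need percentage positive, set each dose's gate on parental cells given that dose, because a vehicle gate counts brightened negative cells as positive.

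If the background swamps the reporter, measure its transcript by RT-qPCR or its protein by western blot. The inhibitor may well be working underneath, but allow time to see it, since a stable fluorescent protein can take a day or more to decline.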